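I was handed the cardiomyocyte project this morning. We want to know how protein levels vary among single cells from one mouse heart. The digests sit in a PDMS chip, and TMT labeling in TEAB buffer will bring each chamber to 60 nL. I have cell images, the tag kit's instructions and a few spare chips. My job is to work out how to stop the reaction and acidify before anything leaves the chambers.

I shouldn't copy the kit's hydroxylamine quench, because following it with formic acid can darken PDMS and create bubbles that block flow. Tris also consumes leftover tag and avoids this, even with my TEAB present.

I'll add 20 nL of 200 mM Tris, pH 8, and shake for an hour, since chambers mix slowly. Then 80 nL of 10% formic acid gets me to 5%, so I need room for 160 nL. The evidence is only qualitative, so I'll first confirm that a spare chip stays clear through both additions.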